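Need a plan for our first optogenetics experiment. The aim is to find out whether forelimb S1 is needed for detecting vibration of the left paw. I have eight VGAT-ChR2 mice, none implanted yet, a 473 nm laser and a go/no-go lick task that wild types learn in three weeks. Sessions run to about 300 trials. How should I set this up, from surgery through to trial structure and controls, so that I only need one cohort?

I'd use a clear skull preparation, so each mouse provides both target and control sites.

1. Fit a headbar and cover both hemispheres with cyanoacrylate and clear cement. Allow a week of recovery.
2. Locate forelimb S1 on both sides, roughly level with bregma and 2.3 mm lateral, ideally by intrinsic imaging.
3. Train with white noise and a blue masking flash on every trial until d' exceeds 1.5 for three days. Detach the vibrator from the paw once to check they aren't listening.
4. Start at 40 Hz and 2 to 4 mW mean power per site at the skull. Illuminate from 100 ms before vibration through the response window, ramping down over 200 ms to limit rebound.
5. Deliver light on a random 25% of trials, equally across go and no-go, using one near-threshold and one easy amplitude.
6. Rotate sessions between right S1, left S1, both together (split the beam) and visual cortex, about five each. Suppression spreads 1 to 2 mm, so neighbouring sites make poor controls.
7. Finish with recordings in two mice to confirm silencing.

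Left S1 may not be a neutral control: unbalancing the hemispheres can bias mice toward "no" with right silencing and "yes" with left. This may not hold in your task, so check whether false alarms shift oppositely and the bias cancels bilaterally. If so, estimate S1's sensory contribution from the bilateral d' loss.

Compare d' and criterion against laser-off trials with mouse as the unit, since fewer hits alone could mean reluctance to lick. Preserved detection of a tone is your best motor control, so train that before the recordings. Run two or three of your wild types to check for light artefacts.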